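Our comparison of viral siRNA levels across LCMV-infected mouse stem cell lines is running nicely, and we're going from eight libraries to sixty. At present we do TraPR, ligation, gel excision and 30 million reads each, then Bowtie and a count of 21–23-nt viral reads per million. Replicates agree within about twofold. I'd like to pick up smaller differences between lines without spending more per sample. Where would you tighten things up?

I'd trade depth for more biological replicates, since twofold scatter usually comes from infection and library preparation. Downsample your eight libraries to 5 and 10 million reads. If the comparisons hold and the weakest samples retain several hundred viral siRNA reads, sequence at that depth and put the savings towards about six independent infections per line.

Check what you're counting, too. LCMV's 5′ ends yield abundant, probably Dicer-independent 20-nt RNAs with a non-templated 5′ G. They survive TraPR, and longer variants could blur differences at 21–23 nt. Bowtie can drop or disguise them, so use STAR with soft-clipping, including clipped bases in read length. Compare lines with and without these reads, keeping other terminal reads, since likely siRNAs concentrate there.

Next, tighten the normalisation. Add a spike-in mix after TraPR, and report viral siRNAs relative to miRNAs, using the spike-ins to flag shifts in miRNA recovery or content. Save some input lysate for LCMV RT-qPCR, so you can separate more siRNA production from more virus. Keep the virus stock, MOI, confluence and harvest time fixed.

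At the bench, gel excision is the likeliest source of avoidable variation. Pool indexed libraries before cutting, which also saves work, and use adapters with randomised ends and UMIs if you don't already. Spread every line across preparation batches, with an aliquot of one reference lysate in each.

Analyse raw counts in DESeq2 or edgeR with miRNA-derived size factors and batch in the model. Before scaling up, split one lysate into three preparations. If those agree closely, concentrate on the infections, and if they don't, fix the preparation first.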